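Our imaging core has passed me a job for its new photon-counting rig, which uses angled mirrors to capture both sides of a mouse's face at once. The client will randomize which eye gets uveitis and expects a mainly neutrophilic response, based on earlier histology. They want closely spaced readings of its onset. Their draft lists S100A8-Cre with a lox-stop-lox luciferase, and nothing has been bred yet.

I'll ask them to switch to LysM-Cre, broader though its myeloid labeling is. With S100A8, plentiful neutrophils need not produce any visible asymmetry in life. I can't count on our detector to rescue that, since it will just as faithfully collect the strong, changeable light from nearby tissue. My acceptance test will be contrast in the whole animal: affected eye minus opposite eye, divided by head fur, using fluxes from the same sitting. The case for LysM is still preliminary, so a few mice must first beat their baselines and shams and agree with cytometry.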